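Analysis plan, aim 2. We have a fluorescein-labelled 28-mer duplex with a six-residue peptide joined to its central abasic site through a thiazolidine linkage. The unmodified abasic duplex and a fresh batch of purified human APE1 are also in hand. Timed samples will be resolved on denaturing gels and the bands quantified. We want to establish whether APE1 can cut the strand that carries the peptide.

Cleavage of this adduct depends far more on magnesium than on enzyme supply. At 10 mM MgCl2 and pH 7.5, even micromolar APE1 barely cuts it. We will therefore pair that buffer with nucleotide incision conditions, 0.1 mM MgCl2 at pH 6.8, where roughly 20 nM should saturate a slow reaction. We will follow adduct loss for 40 minutes against enzyme-free controls, then use a 3′ label to seek the slower, peptide-bearing fragment. A verdict of resistance will require failure in both buffers, with excess enzyme and prolonged incubation, while the abasic control is cut.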